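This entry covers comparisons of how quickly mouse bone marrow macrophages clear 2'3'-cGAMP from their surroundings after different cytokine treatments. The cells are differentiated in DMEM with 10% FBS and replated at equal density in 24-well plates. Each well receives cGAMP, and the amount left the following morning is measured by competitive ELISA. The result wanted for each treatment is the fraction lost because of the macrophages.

1. Wash off the growth medium and replace it with medium containing 10% charcoal-stripped FBS. Regular FBS carries soluble ENPP1, which would consume cGAMP under every treatment and mask differences. Stripped serum can be free of this activity despite keeping most of its protein, and it spares the cells starvation.
2. Prepare wells without cells, plus an ENPP1-expressing positive control. The missing activity has been reported for just one commercial product, so every new lot must show nearly full cell-free recovery.
3. Add cGAMP to 100 ng/mL and sample at zero and 20 hours. Leave out protective inhibitors, which would also block macrophage ENPP1.
4. Dilute by the expected concentration divided by the ELISA midpoint. Cell-free wells should stay near input, requiring 1:50 for a 2 ng/mL midpoint. Add 1:10 and 1:2 dilutions for wells with cells, since their activity varies.
5. Express recovery as final over initial concentration, and report 1 − (macrophage recovery / cell-free recovery). This corrects for background loss.
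6. Pretreat parallel wells with an ENPP1 inhibitor for 30 minutes. Restored recovery ties the loss to that enzyme.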